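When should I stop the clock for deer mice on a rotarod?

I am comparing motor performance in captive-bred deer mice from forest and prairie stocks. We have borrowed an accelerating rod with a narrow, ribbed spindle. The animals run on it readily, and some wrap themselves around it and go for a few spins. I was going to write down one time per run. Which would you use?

Use two, from the same run: the first complete passive spin and the fall or cutoff. Count the spins too. Compare stocks on time before the first spin (the whole run if there is none) and time after it, treating runs as repeated measures.

A gap beforehand is consistent with different coordination. A gap only afterward, with fewer spins in the earlier fallers, points toward grip, weight or willingness. Stopping at the spin would miss it, and fall time alone would blur the two. Whether deer mice differ this way is uncertain, and this scoring lets you check.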